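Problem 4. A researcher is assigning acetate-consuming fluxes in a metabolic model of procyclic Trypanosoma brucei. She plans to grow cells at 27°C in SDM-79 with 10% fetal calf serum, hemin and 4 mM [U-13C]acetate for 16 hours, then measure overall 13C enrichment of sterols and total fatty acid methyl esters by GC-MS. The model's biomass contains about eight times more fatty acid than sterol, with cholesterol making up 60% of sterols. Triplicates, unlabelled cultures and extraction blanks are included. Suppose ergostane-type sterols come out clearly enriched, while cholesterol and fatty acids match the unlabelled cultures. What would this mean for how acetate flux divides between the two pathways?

Begin with what is measured. Enrichment is the labelled fraction of a pool, whereas flux is the amount of carbon entering it over time. Converting one into the other requires the pool's size, so the compared lipids must first be put on the same footing.

The cholesterol result is expected. Trypanosomes make ergostane-type sterols but take cholesterol from serum, so it should remain unlabelled whatever acetate does. The ergostane signal shows that acetate entered the cells and reached lipid synthesis, and that sixteen hours allowed detectable incorporation. Unlabelled glucose and threonine in SDM-79 dilute acetyl-CoA, and leucine can supply sterol carbon. These lower enrichment but do not establish that either pathway is inactive. The methyl group added during derivatisation dilutes fatty acid carbon by only about five percent, which is negligible here.

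The important difference is the pools themselves. Ergostane sterols are made by the cell and are measured separately from their imported counterpart. Total fatty acids combine newly synthesised chains with chemically identical ones taken from serum. If total sterol is one unit, ergostanes are at most 0.4 units and fatty acids are eight, making the fatty acid pool about twenty times larger. Treating these as masses with similar carbon content, equal acetate incorporation would give roughly one twentieth the enrichment in fatty acids.

For illustration, a clear excess of two percentage points of 13C in ergostanes would correspond to only 0.1 points in fatty acids at equal flux. Against a natural abundance near 1.1 percent, that could easily be indistinguishable from the unlabelled cultures. Triplicates and blanks characterise the noise but cannot undo this dilution. Much stronger sterol labelling would make the negative result more informative.

The result therefore shows that acetate feeds sterol synthesis, but almost certainly cannot, as stated, establish that sterols receive most of it. She should constrain fatty acid flux with an upper bound, calculated from the enrichment detection limit, pool size and growth, instead of setting it to zero.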